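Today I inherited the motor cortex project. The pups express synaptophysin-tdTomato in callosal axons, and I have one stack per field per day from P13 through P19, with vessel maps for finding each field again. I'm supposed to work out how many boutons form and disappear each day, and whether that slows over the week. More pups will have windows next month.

Most people would overlay consecutive days and count unmatched spots. But puncta this young move, split and merge within minutes, so I'd be scoring relocations as losses plus gains, probably most often at P13. That alone could create a slowdown. Keeping only big puncta won't save me, since they move too.

I'll count puncta per fixed volume and report only net daily change. Next month I'll take stacks every 30 seconds for up to 30 minutes at each age and track individuals there. The daily inflation is unmeasured, so I'll check how far ours travel.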